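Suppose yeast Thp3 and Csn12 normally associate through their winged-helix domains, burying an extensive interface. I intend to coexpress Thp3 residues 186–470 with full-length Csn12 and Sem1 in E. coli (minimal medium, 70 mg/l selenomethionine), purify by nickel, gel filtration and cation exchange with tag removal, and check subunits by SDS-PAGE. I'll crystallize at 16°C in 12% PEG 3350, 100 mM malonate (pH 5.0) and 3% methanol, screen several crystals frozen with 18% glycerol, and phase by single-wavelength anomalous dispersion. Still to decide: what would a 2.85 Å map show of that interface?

I first check that the interface is present in the construct. Winged-helix domains lie at the C-terminal end of PCI folds, so Thp3 186–470 should retain its domain, while Csn12 is complete and has Sem1 to stabilize it.

Selenomethionine does more than supply phases, since it is slightly larger than methionine and oxidizes more readily. Could it disturb the contact? Substitution is usually nearly isomorphous, and buried residues are the best protected from oxidation. At 70 mg/l, I would sooner expect reduced yield than altered assembly.

Next I consider whether purification could damage or separate the subunits. Nickel and imidazole exposure is brief, the tag protease should spare folded domains, and the cation exchange salt gradient is unlikely to break an extensive interface. Gel filtration and SDS-PAGE would reveal loss or substantial clipping of either large subunit, although small, acidic Sem1 may stain weakly.

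The crystallization and freezing solutions deserve the closest look. At pH 5.0, histidines and some carboxylates take up protons, which could alter individual contacts, but disrupting the whole interface would require a pH switch that nothing here suggests. Malonate can bind metals, but I have no reason to think this contact needs one. Methanol at 3% is far below usual denaturing levels, and PEG and glycerol generally favour compact, associated proteins. Glycerol transfer and cooling can disorder the lattice, but that mainly costs diffraction quality, which screening crystals addresses.

With successful phasing at 2.85 Å, I expect the map to show the two winged-helix domains packed together across their extensive native interface. The helices, strands and many buried side chains should be traceable, with selenium peaks anchoring the sequence. I could identify contact residues and estimate buried area, while inferring hydrogen bonds and salt bridges from geometry and expecting few reliable waters.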